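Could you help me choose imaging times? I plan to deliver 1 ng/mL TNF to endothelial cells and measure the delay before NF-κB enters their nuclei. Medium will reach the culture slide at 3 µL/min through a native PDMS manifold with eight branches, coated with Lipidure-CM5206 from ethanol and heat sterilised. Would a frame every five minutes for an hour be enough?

Your clock starts when the protein should arrive, and that depends on a lining applied from a liquid that hardly soaks into the wall. A lining with no way into its support, and no chemical link to it, is probably weakly held. Wherever it fails, the leading portion of a dilute solution gets spent on covering the surface.

With ethanol on PDMS, then, your TNF could arrive late and weak. You'd count a delivery lag as slow signalling, and some cells might respond after you had stopped filming.

Lipidure applied from pure ethanol can leave PDMS binding protein much as though you had skipped the step. Use 0.5 wt% in a chloroform-rich mixture instead: 71 mg in 1 mL absolute ethanol plus 9 mL chloroform. This blocking survives ethanol washing and heat sterilisation, probably because the PDMS swells and then traps the chains as it dries. Work in a hood with glass and PTFE, with the culture slide disconnected, and find a short contact time on a spare manifold. Dry until it regains its shape and stops losing mass, then sterilise and rinse.

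The supporting evidence is thin and concerns albumin, so collect timed outlet fractions at 1 ng/mL TNF. Set time zero and the length of your recording from that arrival curve.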